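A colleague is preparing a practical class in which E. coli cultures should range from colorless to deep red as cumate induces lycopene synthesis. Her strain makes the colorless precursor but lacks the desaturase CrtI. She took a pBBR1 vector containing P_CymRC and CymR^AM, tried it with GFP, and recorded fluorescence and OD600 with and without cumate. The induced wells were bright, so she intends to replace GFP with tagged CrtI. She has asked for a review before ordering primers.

Bright wells show that the circuit turns on, but this class needs a low off state and well-spaced intermediate levels. Her repressor works against both. The two evolved substitutions in CymR^AM, S110G and A171V, increase basal expression on pBBR1 even in E. coli, and they compress the response toward low cumate doses. Lying outside the DNA-binding domain does not make them harmless to repression. I recommend the following.

1. Revert glycine 110 to serine and valine 171 to alanine. This is the most important change. Leave P_CymRC, the repressor's codon optimization and the other cassette features alone. The product, CymR^GV, encodes wild-type residues despite its name.

2. Put GFP under this hybrid, the evolved circuit and the canonical circuit on one backbone in the class strain. The hybrid should leak least, but support for that ranking is limited to pBBR1 in two species. If the order differs, swap the residues in both directions to distinguish protein effects from promoter and codon effects.

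3. Dose from a few micromolar to about 200 µM cumate alongside solvent alone, extending the series if there is no plateau. Express each reading as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Score basal output, maximum output and the width of the graded region individually.

4. Insert CrtI and examine uninduced cells by western blot. Then extract their pigment and compare it with that of cells lacking CrtI. Traces of enzyme can accumulate product even when GFP and blots look clean. If the remaining color would spoil the exercise, try single-copy integration and repeat these checks.

5. If students will also interpret growth, include an empty circuit and a backbone without the circuit, both with and without cumate. CymR alone can shift the proteome in Burkholderia, so she should check that it is neutral in her strain.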